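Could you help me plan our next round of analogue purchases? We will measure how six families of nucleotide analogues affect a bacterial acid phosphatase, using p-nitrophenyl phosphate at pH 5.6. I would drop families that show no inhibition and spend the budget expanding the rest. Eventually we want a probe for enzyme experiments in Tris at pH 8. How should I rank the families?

Rank them on inhibition in your pH 8 Tris buffer, or you could drop the family you need. Cyclic AMP inhibits the purified phosphatase Hel at pH 8 despite stimulating it at pH 5.6, and your enzyme has yet to be checked for such behaviour.

Assay every analogue in both conditions, dividing its blank-corrected rate by the ligand-free rate in that same buffer. Allow extra time if the alkaline reaction is slow. Retain reproducible inhibitors from either assay, and spend the budget on families whose inhibition you confirm in Tris.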